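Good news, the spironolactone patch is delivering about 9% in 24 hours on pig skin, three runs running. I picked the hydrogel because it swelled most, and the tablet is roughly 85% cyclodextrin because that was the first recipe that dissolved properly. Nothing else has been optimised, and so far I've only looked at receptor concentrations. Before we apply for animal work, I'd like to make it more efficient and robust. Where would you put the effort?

I would first check that the needles come out whole. If your gel is Gantrez/PEG, that much hydroxypropyl-β-cyclodextrin can make it shed tips in skin, even if it is strong when dry. Other pairings are uncertain, so either way inspect arrays and unwiped skin under magnification at 24 hours, alongside a control with glucose replacing cyclodextrin. If only cyclodextrin causes loss, switch to PVA/PVP crosslinked with citric acid. Loss in both suggests curing, swelling or handling.

Next, find out where the other 91% is. Three consistent runs give you a good baseline, so on the next, extract the tablet residue, hydrogel and skin separately, aiming for 90 to 110% total recovery. Assay canrenone too, since spironolactone can degrade, and confirm receptor sink conditions.

Then follow the drug.

- If most remains in the tablet, which is my guess, work on dissolution and water supply. Run a phase-solubility study and compare roughly 70, 80 and 85% cyclodextrin at a fixed dose, since excess can reduce free drug. Try a thinner, softer tablet or a freeze-dried wafer.
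- If it is in the hydrogel, compare two or three crosslink densities by intact removal, then drug permeation and insertion. The greatest swelling need not give the best delivery, because a larger gel can retain more drug.
- If it is in the skin, try skin dermatomed to about 350 to 500 µm. Full-thickness skin without circulation can understate delivery.

Take the two or three most influential factors into a small factorial study, keeping the current patch as a control. Confirm the winner on skin from at least three pigs with a fixed application force, and after a month of packaged storage.

Provided it comes out whole, judge it by micrograms delivered per cm² against your intended animal dose, as 9% may already be enough.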